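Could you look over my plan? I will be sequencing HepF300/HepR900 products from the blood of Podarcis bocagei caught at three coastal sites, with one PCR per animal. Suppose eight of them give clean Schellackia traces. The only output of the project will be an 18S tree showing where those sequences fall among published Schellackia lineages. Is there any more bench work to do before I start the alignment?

The usual approach is to name the parasite from one trace, and its flaw is that a clean Schellackia read can conceal Hepatozoon in the same lizard. That matters when you count Hepatozoon infections or describe an animal as singly infected. Your tree does neither. One sequenced PCR is enough to establish that the parasite you read is present and to place it in a phylogeny, whatever else the host carries. You need no further bench work. Trim the eight reads, align them with the published sequences and an outgroup, and build your tree.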